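This entry is for planning and comparing spine counts in immature neurons that are patched, dye-filled and fixed in acute slices. In three-week-old adult-born mouse dentate granule cells, a perfusion-fixed baseline overpredicts these counts: expect filled cells to show a little over half the density. The shortfall can occur even when the fill is very bright. With neuroligin-1 overexpression, the treated-to-control ratio stays about the same across preparations, while the absolute difference roughly halves.

One possibility is that slicing or filling makes some spines retract. Alternatively, the spines may be present but uncounted, if brief fills in thick slices reveal thin spines less well than antibody-amplified GFP in thinner perfused sections.

Before carrying numbers between preparations, check the gap in control and treated cells matched for age and dendritic layer. Count spines with the same anti-GFP stain at matched depth in perfused tissue, unpatched slice cells and neurobiotin-filled cells, and count the fill channel too. This shows whether a deficit goes with the slice preparation, the patched cells or the label.

The first thing to try is giving each preparation its own controls and comparing treatments within it, without pooling densities. Keep the marker, brightness, time since slicing, filling duration and fixation comparable between groups. For provisional planning in these three-week-old cells, estimate filled density as the perfusion-fixed baseline × 0.56, and choose sample sizes for the correspondingly smaller difference. Replace that factor with your own filled-to-perfused ratio once you have it.

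One way to prepare filled cells is to cut 300 µm slices in ice-cold solution containing 110 mM choline chloride. Fill with 0.5% Lucifer Yellow CH or 0.5% neurobiotin for more than 5 minutes at −70 mV, then fix for 30 minutes in phosphate-buffered saline containing paraformaldehyde and sucrose.

The shortfall holds for three-week-old adult-born mouse granule cells prepared this way and counted in the middle molecular layer. For other cell ages, other cell types, unpatched cells or other protocols, keep preparations separate as a cheap precaution, but measure the gap before applying any correction. For other treatments, confirm that ratios agree before transferring them.

Ordinary filled-cell counts do detect the neuroligin-1 increase against filled controls, and a perfused baseline needs no correction wherever your check shows that the counts agree. By default, compare filled cells only with filled controls, and report the ratio alongside densities labeled by preparation.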